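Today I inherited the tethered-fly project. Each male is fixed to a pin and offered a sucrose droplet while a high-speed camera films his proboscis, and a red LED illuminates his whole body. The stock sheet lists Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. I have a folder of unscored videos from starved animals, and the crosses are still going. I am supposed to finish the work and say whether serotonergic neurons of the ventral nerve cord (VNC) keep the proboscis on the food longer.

Before scoring anything, I need to know which cells that LED excites. The tsh flip-out sounds confined to the VNC, yet with Trh-Gal4 it can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL ones occupy the position of known sugar-responsive cells. Position is weak evidence of function, but I am offering sugar and lighting the head, so I cannot dismiss them. Filming the behavior does nothing to narrow the expression.

My first job is therefore staining for mVenus and serotonin in several males from these crosses. I will count SEL and PLP cells deliberately, since a few somata are easy to overlook beside a bright cord. Until then, I will assume they are present.

Next I need the unrestricted driver and the brain-restricted tsh-Gal80 version for comparison. The latter could overlap with my flies in the brain, so subtracting one from the other will not isolate the cord.

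I will film each genotype fed and after roughly 24 hours of starvation, with unlit siblings and illuminated genetic controls. I will titrate two-second pulses triggered by droplet contact, as VNC serotonin slows locomotion and I want to limit general motor effects.

From the videos I will extract sip durations and inter-sip intervals as separate measures. Roughly normal values get Cohen's d, the difference in means divided by the pooled standard deviation. Other values get Cliff's delta, P(test > control) − P(test < control).

Then I will compare directions across genotypes and hunger states. A reversal would tempt me to credit the cord, but a handful of brain neurons could also oppose the rest.

If sips lengthen and the staining is as expected, my report will assign the effect to VNC, SEL and PLP cells jointly. A selective SEL driver would test one candidate. To name the VNC alone, I need the effect to persist in flies with confirmed absence of brain expression.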